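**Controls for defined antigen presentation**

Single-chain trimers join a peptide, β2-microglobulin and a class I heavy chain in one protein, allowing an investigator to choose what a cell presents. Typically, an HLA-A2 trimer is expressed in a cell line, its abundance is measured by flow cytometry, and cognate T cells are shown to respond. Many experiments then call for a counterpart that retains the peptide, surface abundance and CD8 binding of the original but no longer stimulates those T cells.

The choice of substitution matters most. The best starting point is V152E, which replaces valine with glutamate at position 152 of the mature heavy chain, in the α2 helix. It can eliminate responses that survive other helix substitutions while preserving expression and CD8 function.

The better-known K66A is less dependable. Although it disrupts many A2-restricted TCRs, a hotspot defined with one peptide may matter less with another, and a weakened ligand is often enough for a T cell. It can also depress surface expression, possibly by loosening peptide binding, and tethering offers no guarantee against this. Nor is the CD8-binding knockout D227K/T228A suitable, because nonstimulatory HLA-A2 on the same cell can supply CD8 binding and restore activation.

Begin by introducing V152E into the trimer carrying the cognate peptide, the only context in which lost recognition can be seen. For an untested TCR, compare several helix mutants by transient transfection where the budget permits. Culture the transfectants with T cells for roughly three hours, then measure CD107a, IFN-γ and TNF. Keep only mutants for which every readout equals that obtained with untransfected cells.

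Next, confirm silence in stable clones with high HLA-A2 levels matched to wild type, so that poor display cannot explain it. TCR-like antibodies can be used to check the peptide, but their cross-reactivity at high density makes an irrelevant-peptide trimer a necessary control.

Finally, place the mutation in a nonstimulatory trimer and coexpress it with a small quantity of wild-type agonist. Enhancement of the response, called coagonism, indicates that CD8 function survives. It also means that the mutant is not inert in mixed presentation.

The evidence for V152E is narrow, covering two specificities in CHO cells and resting on activation rather than binding. The substitution may also reshape the neighbouring peptide. Each new TCR therefore requires these checks, and transfer to other alleles should not be assumed.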